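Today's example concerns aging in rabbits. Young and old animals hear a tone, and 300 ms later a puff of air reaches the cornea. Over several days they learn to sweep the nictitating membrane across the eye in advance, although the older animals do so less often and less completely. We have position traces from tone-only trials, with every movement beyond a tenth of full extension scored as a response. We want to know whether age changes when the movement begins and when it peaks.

Small, randomly timed movements also cross that scoring line, and the less an animal learns, the greater their share of its responses. Simple averages can therefore make old rabbits look mistimed in both onset and peak. So plot amplitude against latency at each age, looking for small movements strewn across the window. Then make this your main model for each measure, using every trial's own amplitude:

`latency ~ age_group + amplitude + factor(session) + (1|rabbit) + (1|rabbit:session)`

Trust it only if the ages overlap in amplitude. Show the unadjusted estimate too, since aging could alter size and timing together.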